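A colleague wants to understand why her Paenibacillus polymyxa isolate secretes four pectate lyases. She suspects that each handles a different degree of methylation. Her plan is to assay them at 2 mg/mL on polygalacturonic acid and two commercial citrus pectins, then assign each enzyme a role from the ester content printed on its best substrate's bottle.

She should measure the pectins and vary their size and concentration before assigning roles. Smaller products often react faster, probably owing to their shorter chains, and 2 mg/mL can conceal preferences that rest on Km.

Have her compare polygalacturonic acid, intact methylated pectin and a sonicated, equally methylated portion at 0.1 and 2 mg/mL. She can then separate size from methylation by regression across about fifteen characterized pectins, and compare Vmax/Km on large ones near 0, 55 and 80% methylation. She should propose a division of labor only where both analyses support it.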